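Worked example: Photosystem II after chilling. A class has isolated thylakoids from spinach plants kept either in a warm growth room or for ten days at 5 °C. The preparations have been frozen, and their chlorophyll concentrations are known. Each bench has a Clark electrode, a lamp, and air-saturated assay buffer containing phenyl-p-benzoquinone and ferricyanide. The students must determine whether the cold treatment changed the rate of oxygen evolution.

Use the air-saturated buffer as supplied, and compare the initial rates in the ordinary way. Calibrate the electrode at the assay temperature, add a known amount of chlorophyll, and seal the chamber without bubbles. Record the dark drift, then illuminate for a minute and fit the early linear rise. The rate in µmol O₂ per mg chlorophyll per hour equals the drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Keep the light, temperature and acceptor concentrations the same throughout, and compare independent preparations from each treatment.

Some material needs more care. Pine thylakoids consume oxygen in the light despite these acceptors, especially after cold acclimation, and a dark baseline cannot correct for that. They are therefore purged to zero oxygen with nitrogen before and just after the sample is added. The class, however, is working with spinach, which lacks the flavodiiron proteins suspected of causing that uptake, and in which purging makes little difference. The conventional assay answers the question here.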